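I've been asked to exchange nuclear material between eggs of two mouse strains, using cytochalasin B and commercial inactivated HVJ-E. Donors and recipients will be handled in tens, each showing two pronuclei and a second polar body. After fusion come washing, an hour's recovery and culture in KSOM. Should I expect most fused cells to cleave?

The obvious worry is infection from a viral reagent, but this envelope preparation is inactivated. What catches my eye is rough handling shortly before a test of function, which can make healthy cells look poor. T cells digested from the brain's outer membrane reportedly survive later stimulation badly, possibly from accumulated stress.

With unfertilized oocytes, spindle transfer can restart meiosis ahead of the sperm. The evidence is mixed across labs, so for that job I'd test injecting first against injecting after recovery.

But premature activation needs an arrest to break. Two pronuclei and a second polar body mean that my cells are already fertilized and have finished meiosis. I'll fuse, wash, rest and culture as written, expecting most to reach two cells the next day.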